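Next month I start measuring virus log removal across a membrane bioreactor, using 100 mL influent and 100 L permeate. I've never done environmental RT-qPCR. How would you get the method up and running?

Start with a published assay for pepper mild mottle virus, which is usually abundant enough to measure in permeate, then add norovirus GII. Use an inhibitor-tolerant one-step mix and get RNA standards running at 90 to 110% efficiency first.

Next, practise concentration. Use PEG precipitation for influent, including its solids. For permeate, collect before disinfection and use dead-end hollow-fibre ultrafiltration followed by PEG. Order the filters now.

Spike both with murine norovirus before concentration, because unequal recoveries bias log removal. Include equipment blanks, keep permeate gear separate, and run extracts neat and at 1:10 to check inhibition. Inhibited permeate inflates removal, and BSA alone may not fix it, so try reactions containing 25 ng/µL T4 gene 32 protein plus 400 ng/µL non-acetylated BSA. Benefits vary between labs, so compare spiked extracts with and without them.

Do two full trial runs. Calculate removal as log10 of influent over permeate concentration, both in copies per original litre, and use the detection limit to report permeate non-detects as "greater than" removals.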